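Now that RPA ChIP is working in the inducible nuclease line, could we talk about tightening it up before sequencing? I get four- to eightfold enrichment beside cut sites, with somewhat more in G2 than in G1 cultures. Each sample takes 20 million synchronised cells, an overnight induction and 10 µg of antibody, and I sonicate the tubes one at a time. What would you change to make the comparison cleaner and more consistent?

I'd shorten the induction first. Four- to eightfold enrichment is workable, but overnight cutting lets synchrony drift and mixes fresh breaks with repeatedly cut, extensively resected ones, which can blur the difference between G1 and G2. Try 2, 4 and 6 hours by qPCR and take the earliest with solid enrichment, probably around four. Check DNA content and EdU at harvest. If cells still drift, hold them with palbociclib for G1 (if Rb-proficient) or RO-3306 for G2, remembering that CDK1 inhibition can itself reduce resection.

Next, measure cutting in each sample, since more breaks in G2 would also give more RPA. Save some genomic DNA for qPCR across three or four sites, normalised to an uncut locus. Include uninduced cells for both phases, and sequence matched inputs because copy number differs. A fixed proportion of Drosophila spike-in chromatin with its own antibody helps correct for recovery.

For consistency, fix identically (1% formaldehyde for ten minutes is typical) and shear samples together in a cooled multi-tube sonicator, aiming for 200 to 500 bp. If you only have a probe, keep volume and depth constant and alternate G1 and G2 tubes. Freezing fixed pellets lets you process them side by side. Then test 2, 5 and 10 µg of antibody against chromatin from 5 and 10 million cells, scaling down only if enrichment and yield hold. Match IPs by DNA amount, use one antibody lot, and put the savings towards three biological replicates.

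Above all, use a library prep that accepts single-stranded DNA, because standard double-stranded adapter ligation loses much of what RPA pulls down. A strand-specific method also gives you a built-in check, as resection puts signal on opposite strands on either side of the cut. Sequence one induced and uninduced pair shallowly before committing, then compare how far the signal spreads as well as its height, since longer resection may broaden a peak without raising it.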